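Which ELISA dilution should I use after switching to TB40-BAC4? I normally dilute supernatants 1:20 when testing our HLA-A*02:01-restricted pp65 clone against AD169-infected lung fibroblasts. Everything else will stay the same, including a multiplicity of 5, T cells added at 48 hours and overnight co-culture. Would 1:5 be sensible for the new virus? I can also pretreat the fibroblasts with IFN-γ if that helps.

The usual approach is to assume a somewhat weaker version of the AD169 response, but that can predict a clear signal where there is none. On your schedule, TB40-BAC4 may give only background, and IFN-γ before or after infection may not rescue it. Run those samples undiluted.

Although this virus has no US2, US3 or US6, it keeps US11, which acts on HLA-A*02:01. The apparent resistance of pp65 to US11 probably comes from the exceptional amount of pp65 that AD169 delivers. With a smaller supply, US11 seems to be enough.

I would set it up this way.

1. Put uninfected, peptide-loaded and AD169-infected wells of your lung line on the plate. Save dilution series for the positive controls.
2. Challenge the same TB40-BAC4 targets with an HLA-C*07:02-restricted IE-1 clone, as that allotype largely escapes US11. Your line must carry both restricting allotypes, and HLA-C*07:01 is no substitute.
3. Use your IFN-γ to boost that control, at 300 U/mL for 72 hours before infection. Wash the targets before co-culture.
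4. Convert readings to (infected − uninfected) / (peptide-loaded − uninfected).
5. Read a near-zero pp65 value as poor epitope presentation if the peptide and HLA-C controls respond. If neither clone responds except to peptide, verify infection with an IE-1 stain. Only a matched virus lacking US11 can establish that it is responsible.

This outcome rests on a narrow set of conditions, and not every lab sees it, so test it in your hands. Receptor-engineered pp65 T cells added at infection can release IFN-γ against TB40, and a highly active line can degranulate against Merlin. If you need a pp65 signal, try earlier addition, then separately vary dose and effectors with the same stock. Timing alone may not explain the difference.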